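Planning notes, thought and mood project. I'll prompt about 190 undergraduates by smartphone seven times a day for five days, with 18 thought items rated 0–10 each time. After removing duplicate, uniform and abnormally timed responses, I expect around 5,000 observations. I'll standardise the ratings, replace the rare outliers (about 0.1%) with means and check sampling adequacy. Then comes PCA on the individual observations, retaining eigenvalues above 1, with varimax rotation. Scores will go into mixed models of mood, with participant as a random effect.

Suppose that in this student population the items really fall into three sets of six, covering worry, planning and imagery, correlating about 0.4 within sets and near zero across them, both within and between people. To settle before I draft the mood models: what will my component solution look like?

Let's draw the correlation matrix: three blocks of six items, with 0.4 inside each block and about zero elsewhere. Each block gives us one eigenvalue of 1 + 5 × 0.4 = 3.0 and five of 1 − 0.4 = 0.6. So we have three eigenvalues of 3 and fifteen of 0.6, with our cutoff sitting in the gap.

Could sampling noise give us different dimensions in another dataset? Our 5,000 observations come from only 190 people, so they aren't independent. If we take a rough effective sample of 1,000, correlations wobble by about 0.03, and the largest minor eigenvalue reaches roughly 0.75. We would need the effective sample to fall to around 190, as though repeated prompts added nothing, before a fourth component approached 1. Since thoughts vary from prompt to prompt, that is unlikely. And because the structure is the same within and between people, pooling doesn't blend conflicting patterns.

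We might also worry that the three leading eigenvalues are tied. That does make the unrotated axes unstable, so they may come out as arbitrary mixtures of the themes. But the three-dimensional space they span is stable, and varimax finds the axes within it that line up with our blocks. Only their order and signs are arbitrary.

So we should expect three clean rotated components, corresponding to worry, planning and imagery. Each will explain about 16.7% of the variance, making about 50% together. Each item will load about 0.71 on its own component (the square root of 3/6) and near zero on the others, with a communality near 0.5. Sampling adequacy should be comfortable, with KMO around 0.87. We can draft the mood models with three uncorrelated scores, each closely tracking the mean of its six standardised items, and assign labels and signs once we see the loadings.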